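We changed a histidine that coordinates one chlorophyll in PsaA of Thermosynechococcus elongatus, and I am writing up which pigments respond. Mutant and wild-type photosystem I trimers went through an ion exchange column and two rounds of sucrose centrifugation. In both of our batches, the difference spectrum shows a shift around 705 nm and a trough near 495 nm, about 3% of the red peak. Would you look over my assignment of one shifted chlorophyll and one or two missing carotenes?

Twice-banded trimers can still hold different amounts of loose carotenoid. One surplus carotene per wild-type monomer gives a trough of roughly 2% of the red peak, so carryover could explain yours, and it could recur in every batch.

Before assigning anything, see what survives a third gradient. Scan aliquots against matched blanks, then dilute both samples twofold in sucrose-free buffer with 0.05% dodecyl maltoside. Run parallel 10–30% sucrose gradients for 12 hours at 240,000 × g, take the trimers and rescan. Normalize the baseline-corrected spectra to equal 550–750 nm areas, as you are proposing a pure chlorophyll shift. Lay the new mutant-minus-wild-type curve over the old one.

Drop the carotene claim if the trough goes while the 705 nm shift remains. If the trough is unchanged and beyond wild-type variation, confirm it with HPLC of the repurified material. If the shift changes, suspect damage or free chlorophyll. Experience with this test is slight, so should the trough only weaken, spin again and see whether it settles.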